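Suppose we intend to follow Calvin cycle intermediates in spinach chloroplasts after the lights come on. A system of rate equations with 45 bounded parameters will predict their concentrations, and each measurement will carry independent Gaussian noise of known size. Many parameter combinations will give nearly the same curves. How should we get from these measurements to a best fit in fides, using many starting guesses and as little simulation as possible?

The natural approach is to minimize each local quadratic exactly, since algebra costs little beside integration. Its flaw is that the best step for the quadratic need not serve the whole search best. For such biochemical models in fides, with Gauss-Newton or SR1, exact steps usually yield fewer successful starts per gradient evaluation than steps confined to a plane, which we can construct as follows.

Each observation is yᵢ = fᵢ(θ) + εᵢ, with noise standard deviation σᵢ. Writing rᵢ = (fᵢ(θ) − yᵢ)/σᵢ makes the negative log-likelihood ½Σrᵢ² plus a constant. With J the Jacobian of r, its gradient is g = Jᵀr. Dropping the residuals' second derivatives gives the Gauss-Newton matrix B = JᵀJ.

To account for bounds, define vⱼ as parameter j's distance to its bound in the downhill direction. Scaling by D = diag(√v) leads to ĝ = Dg and H = DBD + diag(|g|).

For a tiny trust radius Δ, the quadratic's best step follows −ĝ. For a large radius and positive curvature, it is the Newton step −H⁺ĝ, where H⁺ is the pseudoinverse. These two directions define our plane. If H is indefinite, as SR1 permits, replace the Newton direction with the eigenvector of the most negative eigenvalue.

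Orthonormalize the pair into the columns of Q. Substituting Qq for the scaled step leaves us minimizing ĝᵀQq + ½qᵀQᵀHQq subject to ‖q‖ ≤ Δ. Move by DQq, reflecting at bounds as often as needed.

The restriction may limit exposure to errors in B, but that explanation is unproven. Because the ranking also varies between laboratories, give both solvers the same hundred starts and settings. Count finishes within two negative log-likelihood units of the pooled best, in total and per gradient evaluation. Fit the chloroplast data in the plane unless exact steps clearly win.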